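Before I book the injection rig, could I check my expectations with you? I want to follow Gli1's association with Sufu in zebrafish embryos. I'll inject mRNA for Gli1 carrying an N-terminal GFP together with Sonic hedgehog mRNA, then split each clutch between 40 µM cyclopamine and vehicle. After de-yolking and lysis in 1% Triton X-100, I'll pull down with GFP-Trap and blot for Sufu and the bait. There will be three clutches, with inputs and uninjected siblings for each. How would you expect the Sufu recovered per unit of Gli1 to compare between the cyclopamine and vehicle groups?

Let's draw the pathway first. Shh relieves Patched's inhibition of Smoothened, and active Smoothened promotes release of Gli from Sufu. Cyclopamine blocks Smoothened downstream of the ligand, so extra Shh shouldn't bypass it. Now suppose we get a misleading ratio despite good inputs and clean uninjected lanes. What could those controls have missed?

We could have a bait that misbehaves because of its GFP. To change our answer, the tag would have to abolish Sufu binding or its regulation. Sufu recognises an internal SYGH motif and also contacts the C-terminal region, and GFP at the extreme N-terminus leaves both intact. Any modest change in affinity applies to both groups, so this is unlikely to alter the direction.

We could also have made so much Gli1 that it soaks up nearly all the endogenous Sufu in both groups. This is the more credible worry, but it depends on dose, and a moderate excess would shrink the difference without erasing it. We can limit it by injecting the lowest amount that blots cleanly and checking that Sufu remains in the unbound fraction.

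Finally, released Sufu could rebind once Triton mixes the compartments. To erase the difference, binding would have to re-equilibrate almost completely, with any signal-dependent modifications lost. Lysis dilutes both partners considerably, so a short, cold pull-down with phosphatase and protease inhibitors should preserve a useful contrast.

So we expect more Sufu per unit of GFP-Gli1 with cyclopamine than with vehicle, probably as a partial shift, with some Sufu still bound in the vehicle group. We should add the drug early, harvest at matched stages, and divide Sufu by the full-length bait in each eluate, since treatment may change Gli1 abundance. A fall in ptch2 expression in siblings given only Shh mRNA would confirm that the drug worked. Go ahead and book the rig.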